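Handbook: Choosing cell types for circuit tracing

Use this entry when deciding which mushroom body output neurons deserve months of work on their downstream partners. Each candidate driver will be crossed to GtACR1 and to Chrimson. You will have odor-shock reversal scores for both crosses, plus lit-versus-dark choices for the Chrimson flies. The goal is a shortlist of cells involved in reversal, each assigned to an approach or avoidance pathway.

1. Run reversal learning at three light doses, from low to high, for every driver and opsin. This step matters most. Silencing or activation sometimes has a detectable effect in dim light and none at the highest dose, while some activation effects appear only at the highest. A single setting can therefore strike a contributing cell off the shortlist.

2. Measure preference at 1, 5, 10, 20 and 50% of maximum intensity as a starting series. Relative to controls, activation can switch between attraction and avoidance as intensity rises, which would change your pathway assignment. These learning and preference patterns are known from only two output cell types, and their cause is unknown, so check each candidate.

3. Include genetic controls at every dose. Control flies avoid very dim red light and approach brighter light, so one baseline cannot serve the whole series.

4. Check walking, especially at the top of the preference series. Strong activation sometimes impairs movement, and choice scores from impaired flies are invalid.

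5. Log irradiance at the fly, pulse pattern and duration. Percentages will not carry over to a follow-up chamber with a different diffuser.

6. Fit score against genotype, dose and their interaction. Claim that doses differ only if the interaction supports it, because noise around a modest, steady effect can leave just one dose significant.

7. Repeat any isolated effect in fresh flies, so that months of tracing do not rest on chance.

8. If all doses are null, verify that the opsin works before dropping the cell. A failed tool says nothing about the neuron.

9. Report every dose with the shortlist, so others can see what each choice rests on. Advance cells with a confirmed learning effect at any dose. Where preference changes sign, list the direction at each irradiance and trace the cell without assigning it to a single pathway.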